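A labelling signal can change because access changes, while the amount of target stays constant.

In mouse eggs recovering from DNA damage without microtubules, an enzyme-based stain for breaks dims and mimics repair. The damage persists, probably concealed from the enzyme inside chromosomes that have lost their normal structure.

Conversely, stripping sialic acid sugars from cells brightens staining of the receptor Siglec-1 by one antibody. This mimics increased production, but the receptor was already there, hidden by the sugars it was holding.

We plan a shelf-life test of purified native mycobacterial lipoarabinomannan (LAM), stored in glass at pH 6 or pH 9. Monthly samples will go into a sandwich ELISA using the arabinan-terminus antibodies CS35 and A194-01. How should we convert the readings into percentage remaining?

| Target | Cover | What changes access |
|---|---|---|
| DNA breaks | Probably disordered chromosomes | Recovery without microtubules |
| Siglec-1 | Sugars | Enzyme treatment |
| LAM termini | Probably succinate esters | Alkali |

Storage at pH 9 may slowly remove esters, so dividing by the starting signal could overstate survival.

Deliberate alkaline deacylation makes LAM saturate this assay at about 8- to 10-fold lower concentration, probably by exposing termini. Bring all samples to that state before comparing them. Treat aliquots, including the starting material and standard, with 0.25 N NaOH, initially for two hours at 37 °C, then neutralise and desalt. Retain antibody capture, which tolerates loss of anchor lipids as direct coating does not. Calculate the percentage from treated concentrations, and report untreated reactivity separately.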